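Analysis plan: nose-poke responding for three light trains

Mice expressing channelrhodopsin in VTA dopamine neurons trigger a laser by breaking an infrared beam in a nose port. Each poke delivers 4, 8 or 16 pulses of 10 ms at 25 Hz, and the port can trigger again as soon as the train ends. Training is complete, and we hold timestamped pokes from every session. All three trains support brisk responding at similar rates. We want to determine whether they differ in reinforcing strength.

A quick report that the trains are equally reinforcing could mistake a movement limit for equal value. When stimulation is always available, even a modest train can keep a mouse poking as fast as it can. A brief enforced wait reveals which trains sustain responding across a gap, so our primary comparison will use new sessions with a 1 s lockout after train offset.

1. We will confirm stable rates on the current schedule and remove training cues, which can support responding themselves.
2. Each session will test one train in 10-minute blocks with lockouts of 0, 1, 3, 10 and again 0 s. Final-block recovery will argue against fatigue.
3. Pokes during trains and lockouts will be logged separately and go unrewarded.
4. We will square-root transform poke counts from each block's last five minutes and test the within-subject interaction of train length and lockout. Trains earned is less sensitive because the schedule caps it.
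5. If all trains stay near baseline in the pilot, we will lengthen the lockout slightly. If all approach extinction rates, we will shorten it.
6. We will calculate duration in seconds as D = (pulses − 1)/frequency + pulse width. Five minutes allows about 300/(D + lockout) trains, or 265, 233 and 186 at a 1 s lockout. Shorter trains are more available, so scarcity cannot explain lower poking for them. We will also check that any advantage of longer trains survives excluding pokes during stimulation.

The pilot matters because the 1 s value rests on limited lever data and labs differ. Waits of 3 s can suppress mice on every train, yet gradually trained rats can tolerate 20 s.

We will also pilot random ratios of 5–10 pokes per train. These can separate frequencies in rats, but may not separate durations, and heavier requirements can collapse responding.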